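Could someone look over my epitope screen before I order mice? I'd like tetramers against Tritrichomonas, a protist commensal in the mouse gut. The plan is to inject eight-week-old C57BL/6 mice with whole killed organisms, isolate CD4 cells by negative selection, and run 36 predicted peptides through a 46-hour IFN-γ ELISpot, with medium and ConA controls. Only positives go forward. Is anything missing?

Best answer: Your wells each sample one specificity from a response raised against everything in an organism. The more epitopes on offer, the smaller the typical one's share of responding cells is likely to be. That is probably why this layout, used with bacteria, can return nothing for a peptide whose tetramer works in mucosally colonized mice.

I can't say that it will happen with your protist, but it too has thousands of proteins, so I would suspect false negatives. Strongly dominant epitopes might survive your filter while other usable ones are thrown out, and neither medium nor ConA wells would warn you.

Add mice immunized with the peptides, and challenge their expanded T cells with whole killed organisms in the plate. The bacterial protocol is a reasonable start: four pools of nine, 100 µg of each peptide, given subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. On day 12, set up CD4 cells and irradiated naive splenocytes with subpools of three, and separately with a titration of killed protists. Follow up good subpools in new animals. If your original arm is missing epitopes, some of its negatives should pass here. Passing means that both peptide and whole-organism recall, minus medium counts, are higher than in mice given only adjuvant.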